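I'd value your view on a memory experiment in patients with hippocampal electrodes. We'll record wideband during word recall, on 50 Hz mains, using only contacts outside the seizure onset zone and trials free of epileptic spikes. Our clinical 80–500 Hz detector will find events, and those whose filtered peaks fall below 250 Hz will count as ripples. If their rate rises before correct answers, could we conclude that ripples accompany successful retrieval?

Reviewers will think first of epileptic contamination, which your selection of contacts and trials reasonably answers.

The harder issue is that your claim names a particular rhythm, while your measurement has removed the range where its closest rival would show itself. Transient rhythms aren't confined to one frequency. A strong one can cross into an adjacent band, and an analysis restricted to that band will credit it to the wrong source.

Here the rival is gamma. If successful recall brings more bursts at 65–75 Hz, or just stronger ones, more will cross the detection threshold and be scored as ripples. You could see your predicted rise with no change in ripples at all. In clinical recordings, a fifth or so of accepted events can peak below 80 Hz. Whether the share is similar during your task, or changes with accuracy, has to be measured.

As planned, then, you could claim only that detections increase, since appearing in the 80–500 Hz trace doesn't show that an oscillation's frequency is in that range. To say more, take the unfiltered second surrounding each event and compute its Stockwell transform. At the time of the envelope maximum, look for a distinct peak anywhere from 60 to 500 Hz. Check events near 80 Hz against their raw cycle spacing, without knowing the trial's outcome. Then compare correct and incorrect trials twice, once for gamma events below 80 Hz and once for events from 80 to under 250 Hz. Report both, and attribute the effect to ripples only if it holds in the second group.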